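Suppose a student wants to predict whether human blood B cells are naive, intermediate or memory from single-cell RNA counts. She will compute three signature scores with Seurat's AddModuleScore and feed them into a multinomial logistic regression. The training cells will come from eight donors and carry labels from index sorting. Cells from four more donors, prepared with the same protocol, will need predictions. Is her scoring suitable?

**1. When do ordinary module scores mislabel related states?**

The trouble comes when each cell is given the name of its largest raw score. Seurat subtracts control genes drawn from expression bins, and the top bin covers a broad range. In blood cells, highly expressed markers therefore get poorly matched controls, which shifts each signature by its own amount. The memory score can come out on top even in naive and intermediate B cells. For that kind of labeling, the default is Adjusted Neighborhood Scoring, which matches controls to each marker's average expression.

**2. Do those shifts threaten this student's predictions?**

They do not, because her scores go into a model trained on independent labels. For each state, the regression learns an intercept and a weight on each score. If a constant c is added to a score with weight w, the intercept can change by −w × c and leave every prediction as it was. The model can learn that a cell is naive even when its memory score is the largest of the three. It needs scores that vary informatively between states, and they do not have to share a zero.

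**3. How should she carry out the analysis?**

She should filter poor cells, log-normalize the counts and run AddModuleScore once on all twelve donors, so that training and prediction cells share the same control genes. Next, she should fit the regression, with intercepts, to the sorted labels. To assess it, she should hold out each labeled donor in turn, inspect the confusion matrix and calculate balanced accuracy, which is the fraction correctly recovered in each state, averaged over the three. If that meets her needs, she can refit on all eight donors and predict the other four. She should keep AddModuleScore as planned.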